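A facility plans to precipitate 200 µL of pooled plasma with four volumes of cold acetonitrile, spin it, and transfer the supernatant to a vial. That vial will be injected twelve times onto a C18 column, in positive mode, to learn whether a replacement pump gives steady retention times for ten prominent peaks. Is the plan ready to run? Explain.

Model answer: A pellet is discarded, and anything associated with it will be underrepresented. Similarly, a harder spin can reverse the ranking of mouse brains by soluble amyloid, probably by removing fragments of loose plaques. In plasma, hydrophobic metabolites probably sediment with their carrier proteins, and profiling benefits from bringing the sample to 1% formic acid before the solvent.

Such loss misleads only if the conclusion depends on recovery. It may well occur here, but it happens once, before the vial is filled. All twelve injections sample the same liquid, so it cannot shift retention between them.

The plan is ready. Precipitate directly, equilibrate the column, make the injections, and compare each peak's spread of retention times with the facility's tolerance.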